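In a fly pupa, nerve-muscle junctions that should be dismantled can stay standing merely because the animal carries repo-GAL4, a tool for switching on transgenes in glia. Nobody knows why. Without a driver-only control, the transgene takes all the credit. Any stock used as a vehicle may affect the readout itself.

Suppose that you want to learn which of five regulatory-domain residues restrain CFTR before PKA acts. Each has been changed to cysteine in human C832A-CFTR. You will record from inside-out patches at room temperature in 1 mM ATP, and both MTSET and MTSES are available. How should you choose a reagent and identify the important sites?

Again the intended change arrives in a vehicle, whose own activity would be counted as the change's effect.

| Fly | Patch |
|---|---|
| Driver stock | C832A parent |
| Blocking transgene | Added cysteine |
| Arrest with driver alone | Parent's response to reagent |
| Glial role overstated | Irrelevant residue called inhibitory |

C832A can respond to both reagents, probably because it retains other cysteines. Findings vary among laboratories, so test your own parent first.

- **Reagent.** Choose MTSET, because just 50 µM MTSES can inhibit the parent strongly and permanently.
- **Procedure.** Give every construct three minutes in ATP, 50 µM MTSET to a plateau, a wash containing ATP, and 75 nM PKA.
- **Scoring.** MTSET can double or triple the parent's current with or without PKA, so a threefold rise that outlasts washing says nothing about your site. Responsive sites can reach roughly 12- to 21-fold before PKA. Require a significant excess over your measured parent.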